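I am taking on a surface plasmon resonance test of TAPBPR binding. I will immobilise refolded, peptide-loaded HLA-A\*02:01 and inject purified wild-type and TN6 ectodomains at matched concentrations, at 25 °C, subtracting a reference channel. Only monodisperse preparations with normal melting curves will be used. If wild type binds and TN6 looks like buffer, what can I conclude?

A mutant might fail merely because it is misfolded, but the melting curves take care of that.

I do notice that my negative control is a protein with just a few changes. Those can retain activities that become conspicuous when plenty is present. TN6 is a case in point: overexpressed with its native anchor, it restores surface HLA-A\*02:01 in tapasin-knockout cells, probably by chaperoning nascent molecules. Cellular rescue becomes TN6-sensitive once the anchor is exchanged for one that reaches the surface.

That complication needs a cell that is making and exporting MHC-I. My chip has no synthesis or trafficking, and offers already folded complexes, the very form that TN6 fails to bind.

I could therefore conclude that wild type binds folded HLA-A\*02:01 specifically, in a way that depends on the interface altered in TN6. I will run the injections as planned, with TN6 as the negative control.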